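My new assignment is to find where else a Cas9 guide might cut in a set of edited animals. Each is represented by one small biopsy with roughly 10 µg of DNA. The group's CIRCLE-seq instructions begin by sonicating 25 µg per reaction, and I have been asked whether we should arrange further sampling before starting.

The fraction of DNA that ends up as circles can depend strongly on how it was fragmented. Our instructions assume about 1% after sonication, so merely scaling down would leave me short. Enzymatic fragmentation can deliver several percent, which might make these biopsies enough. That rests on scant evidence, so I'll pilot it on expendable DNA.

I need an EDTA-free sample and a quick time course to find a 300 bp digest. I'll fragment 3.5–4 µg, end-repair, A-tail and attach the uracil-containing stem-loop adapters. Lambda exonuclease and exonuclease I come next, then USER and polynucleotide kinase, ligation at 5 ng/µL, and Plasmid-Safe DNase.

Output mass divided by input mass gives my recovery. A guide reaction and a control take 250 ng each, so every animal must supply 500 ng divided by recovery. With 10 µg, I break even at 5%, and I'll book more sampling only if I miss that.

Otherwise I can cleave and sequence as normal, watch for opposite-strand joining artifacts, and validate candidates against wild-type amplicons.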